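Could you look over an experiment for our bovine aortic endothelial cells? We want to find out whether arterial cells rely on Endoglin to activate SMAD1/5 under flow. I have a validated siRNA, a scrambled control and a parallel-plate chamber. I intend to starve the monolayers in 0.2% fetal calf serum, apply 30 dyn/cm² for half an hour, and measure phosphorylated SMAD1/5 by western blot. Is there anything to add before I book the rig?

Book it for longer, because your main comparison should be in full medium with harvests at 30 minutes and 24 hours. In human umbilical vein cells, your protocol gives the expected fall in phosphorylation. Yet in 20% serum that early fall is undetectable, and after a day of shear the knockdown cells have markedly more signal than controls. Bovine aortic cells may behave differently, so you will have to test yours.

Shear both siRNA groups in 20% serum with 50 µg/mL endothelial cell growth supplement. For the long run, climb to 30 dyn/cm² over 2.5 hours first. Keep static cultures of both groups alongside, and attribute any late rise to flow only if it is larger under shear.

Retain your starved 30-minute condition, and duplicate it with about 1 ng/mL BMP9 added. If BMP9 removes a knockdown deficit, control ligand dose from then on. If only full medium removes it, stay with full medium.

Report an acute Endoglin requirement regardless of medium only if the deficit survives in all three media.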